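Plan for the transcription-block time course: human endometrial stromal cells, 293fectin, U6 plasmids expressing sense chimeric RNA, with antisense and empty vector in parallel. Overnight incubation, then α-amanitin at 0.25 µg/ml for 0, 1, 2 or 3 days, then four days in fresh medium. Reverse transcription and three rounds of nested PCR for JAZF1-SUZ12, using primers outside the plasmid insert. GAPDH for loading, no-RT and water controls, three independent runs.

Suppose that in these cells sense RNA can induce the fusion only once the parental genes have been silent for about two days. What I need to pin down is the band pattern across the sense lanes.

Let's follow the two polymerases. At this low dose, α-amanitin preferentially inhibits polymerase II, which transcribes JAZF1 and SUZ12, while the much less sensitive polymerase III keeps making sense RNA from U6. We therefore have the inducing RNA present as the parental genes fall silent. The four days in fresh medium let surviving cells restore polymerase II and transcribe any fusion, and primers outside the insert keep us from simply amplifying the plasmid product.

Could days of drug stress cause the fusion on their own? We would need nonspecific damage to produce this particular junction often enough to detect, which is unlikely even with nested PCR. It would also give bands in the empty-vector lanes with matching exposure, so we would recognise it. Toxicity is more likely to reduce RNA yield at three days, which GAPDH will help us judge.

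We should also ask whether time in drug equals time silent. Amanitin enters cells slowly, but inhibition also lingers after washout because it binds tightly and polymerase must be replaced. Those lags partly offset each other. We would need a net shift approaching a day to move the onset clearly by a lane, and nothing here establishes that, although the two-day sample sits nearest the threshold.

So we expect no fusion band in the sense lanes at 0 or 1 day, and a band at 2 and 3 days, with day 2 possibly weaker or less consistent. Empty-vector, no-RT and water lanes should be blank, with GAPDH present in all reverse-transcribed samples. After three nested rounds, we should score presence or absence, since brightness says little about fusion frequency.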